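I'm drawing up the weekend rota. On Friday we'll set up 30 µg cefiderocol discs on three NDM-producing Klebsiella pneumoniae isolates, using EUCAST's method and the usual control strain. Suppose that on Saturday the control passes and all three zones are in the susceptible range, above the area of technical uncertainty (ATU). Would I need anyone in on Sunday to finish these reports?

Staffing depends on whether a quick test can be final. When its readings are swayed by the medium and samples are near the cutoff, some answers need a slower reference test. In these organisms, cefiderocol discs can give falsely small zones, probably in part because uptake depends on iron. Results within or below the ATU therefore wait another day for iron-depleted microdilution.

That delay requires a resistant or uncertain zone, and in your scenario there is none. The recognised problem makes susceptible isolates look resistant, and susceptible zones outside the ATU are the ones accepted directly. Have Saturday's reader record the diameters and authorise all three as susceptible. You need no Sunday shift for them.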